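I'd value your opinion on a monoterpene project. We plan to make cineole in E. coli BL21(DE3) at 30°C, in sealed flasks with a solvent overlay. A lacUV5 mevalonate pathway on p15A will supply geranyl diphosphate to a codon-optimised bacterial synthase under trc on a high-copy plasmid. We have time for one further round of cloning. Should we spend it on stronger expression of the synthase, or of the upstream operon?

Evaporation is the usual fear with cineole, but your seals and overlay address that.

I'd look instead at whether one terminal enzyme can absorb what a dedicated pathway sends it. If it can't, pushing harder upstream only enlarges a pool of intermediate, which may inhibit its own production.

That is probably what happens with sesquiterpenes, where unused FPP inhibits mevalonate kinase. Your geranyl diphosphate could back up similarly, wasting an upstream upgrade, although for cineole this is only a suspicion.

Work on the synthase. High copy number and optimised codons don't guarantee that trc makes enough. T7 roughly triples titre for some bacterial sesquiterpene synthases, though it can add as little as a fifth with other enzymes. Your host already supplies the polymerase, so put the synthase alone under T7 and leave the operon under lacUV5. Compare both versions at several IPTG levels over 72 hours. If the synthase was limiting, you should see more soluble enzyme, less geranyl diphosphate and more cineole.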